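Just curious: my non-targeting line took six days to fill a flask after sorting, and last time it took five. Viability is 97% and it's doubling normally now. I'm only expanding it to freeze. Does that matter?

No, that doesn't matter. A day's difference after sorting is ordinary variation, usually from seeding slightly fewer live cells or a longer recovery lag. With 97% viability and normal doubling, they sound healthy.

Go ahead and freeze them while they're still growing well, at around 70 to 80% confluence.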